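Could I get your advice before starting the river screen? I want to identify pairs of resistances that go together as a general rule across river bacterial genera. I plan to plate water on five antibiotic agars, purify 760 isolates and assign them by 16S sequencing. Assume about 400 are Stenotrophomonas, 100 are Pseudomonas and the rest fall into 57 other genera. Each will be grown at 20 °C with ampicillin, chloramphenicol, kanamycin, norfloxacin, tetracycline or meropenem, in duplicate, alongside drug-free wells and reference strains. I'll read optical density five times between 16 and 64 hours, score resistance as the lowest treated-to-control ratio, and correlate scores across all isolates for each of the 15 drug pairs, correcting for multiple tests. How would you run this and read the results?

The first consideration is what the 760 isolates represent. Stenotrophomonas supplies 53% and Pseudomonas 13%, leaving four or five isolates per remaining genus on average. Stenotrophomonas is typically intrinsically resistant to meropenem, ampicillin and kanamycin, so one inherited profile is counted about 400 times.

As a rough illustration, suppose it scores 0.6 higher than the rest on two drugs, with a standard deviation of 0.2 within each group. The between-group variance is about 0.25 × 0.36 = 0.09, against 0.04 within groups. The pooled correlation is then about 0.7 even with no association inside either group. The corrected significance threshold is only about 0.11, so this effect would dominate. Selection on antibiotic agars can distort associations further, because every isolate had to resist something.

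Timing is a smaller concern. At 20 °C, a strain doubling every two hours completes eight doublings by 16 hours, whereas one doubling every six hours completes fewer than three and may remain near the blank. Later, controls plateau while treated wells catch up and meropenem decays. Taking the lowest ratio largely protects against late catch-up, but favours noisy early readings, which can give slow growers low scores across drugs. Ratios should count only once the control is clearly above background.

As planned, the screen will probably yield strong correlations, especially among meropenem, ampicillin and kanamycin, that mainly reflect Stenotrophomonas versus everything else. They would not establish a general rule. Instead, cap the dominant genera at roughly 20 to 30 isolates each, put the saved effort into other genera, and include drug-free isolation plates. Estimate correlations within each well-sampled genus, accounting for isolation agar, and separately across genus means with adjustment for the 16S phylogeny. With 59 genera, the latter needs a correlation of roughly 0.4 or more. Call a pair general only if it recurs in several unrelated genera and survives removal of Stenotrophomonas and Pseudomonas.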